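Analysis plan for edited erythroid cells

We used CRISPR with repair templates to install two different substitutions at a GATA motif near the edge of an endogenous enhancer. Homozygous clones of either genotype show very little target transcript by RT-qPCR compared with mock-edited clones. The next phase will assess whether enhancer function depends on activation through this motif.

Because both edits could disable the enhancer through shared local damage, we will first compare them with clones lacking the motif and surrounding region. Reduced transcript there will support activating input, allowing for other lost sites. Preserved transcript will trigger 50–80 bp inversions with and without the substitution. Activity in both will favor disruption, a mechanism that remains tentative. Before rejecting activation, especially if inversion gives no rescue, we will edit adjacent sites alone and alongside the substitution. Elevated or recovered transcription will suggest that deletion concealed an activator by also removing a repressor.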